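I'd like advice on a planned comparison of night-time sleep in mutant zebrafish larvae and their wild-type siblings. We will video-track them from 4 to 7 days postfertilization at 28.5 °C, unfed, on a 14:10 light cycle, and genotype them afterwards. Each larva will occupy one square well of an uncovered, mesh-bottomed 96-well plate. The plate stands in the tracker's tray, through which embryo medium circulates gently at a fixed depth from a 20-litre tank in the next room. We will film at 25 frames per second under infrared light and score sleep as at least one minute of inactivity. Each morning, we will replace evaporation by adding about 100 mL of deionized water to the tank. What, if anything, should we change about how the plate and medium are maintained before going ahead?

The usual worry with an uncovered 96-well plate is evaporation, which lowers the water level, concentrates salts and affects edge wells most. Here, however, the wells connect through mesh to a circulating bath held at a fixed depth. They cannot dry down independently, so topping up individual wells would achieve nothing.

Salinity could still drift across the whole system. The daily loss is about 100 mL from 20,000 mL, and 100 divided by 20,000 is 0.5%, which is negligible for these larvae. Deionized water is the correct replacement because evaporation leaves the salts behind, whereas adding medium would gradually concentrate them.

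The morning addition might disturb the larvae, but it takes place in another room, is diluted in the tank and falls outside the night-time period of interest. Waste accumulation and oxygen depletion are also implausible with at most 96 unfed larvae in 20 litres of circulating medium.

Shared water could carry chemical cues between genotypes, but these would be greatly diluted and reach both groups. Flow could stimulate swimming or move a resting larva, but it is gentle, and because genotyping follows tracking, the genotypes should be distributed without regard to any local differences in current. A remote tank could allow cooling along the tubing, but the larvae are specified to be at 28.5 °C, and both genotypes share the same bath.

Covering the plate might seem tidier, yet it would invite condensation that could obscure the infrared image, while solving a problem already handled. Feeding or changing the medium would add disturbance. Yolk reserves are running low by day 7, but the larvae generally tolerate this interval unfed, and the siblings are matched for age and treatment.

Nothing about the plate or medium maintenance needs changing. Depth and composition should remain stable from day 4 to day 7, and confidence is high that this arrangement will support a fair comparison of night-time sleep. Go ahead as planned.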